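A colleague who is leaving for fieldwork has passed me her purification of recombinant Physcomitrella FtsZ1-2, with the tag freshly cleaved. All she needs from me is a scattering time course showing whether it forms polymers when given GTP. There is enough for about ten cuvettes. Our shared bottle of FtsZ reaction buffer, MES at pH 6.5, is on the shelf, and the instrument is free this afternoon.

That bottle's pH is wrong for this moss protein, which aggregates in acidic or neutral solution and would scatter without forming filaments. More salt would precipitate it too. I will mix 37.5 mM glycine, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, brought to pH 10 with KOH because sodium is inhibitory. Then I will watch 7.5 µM protein at 350 nm and 25 °C, with and without 5 mM GTP. These conditions have had little testing, so I will spin an aliquot to check solubility and confirm filaments on a grid.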